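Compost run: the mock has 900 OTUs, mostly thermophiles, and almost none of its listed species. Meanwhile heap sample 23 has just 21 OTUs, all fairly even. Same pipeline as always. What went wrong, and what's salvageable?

The mock and sample 23 were almost certainly swapped. Hundreds of thermophile OTUs are what compost should give, and 21 fairly even OTUs looks like a mock. Compare those 21 sequences with the standard's reference list, which should settle it in minutes.

If they match, find where the swap happened. Check the sample sheet's index assignments against the bench plate map first, then the tube labels and extraction order. Look especially at the two well positions, since a reversed strip or rotated plate would have misplaced other samples too. Confirm that blanks are still nearly empty and that the other samples group with their own heaps or time points.

If only those two are affected, the whole run should be salvageable. Correct the labels in the metadata, keep the raw files untouched, record the change and assess the true mock as usual. Keep the compost library as sample 23 if the records or its similarity to replicates support that identity. Otherwise drop it or resequence it.

If the 21 OTUs do not match the standard, or other samples look misplaced, repeat the affected libraries from stored DNA with a fresh mock. Go back to frozen compost if the extracts themselves may be mislabelled. Next time, place the mock and blanks asymmetrically so that a rotated plate is obvious.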